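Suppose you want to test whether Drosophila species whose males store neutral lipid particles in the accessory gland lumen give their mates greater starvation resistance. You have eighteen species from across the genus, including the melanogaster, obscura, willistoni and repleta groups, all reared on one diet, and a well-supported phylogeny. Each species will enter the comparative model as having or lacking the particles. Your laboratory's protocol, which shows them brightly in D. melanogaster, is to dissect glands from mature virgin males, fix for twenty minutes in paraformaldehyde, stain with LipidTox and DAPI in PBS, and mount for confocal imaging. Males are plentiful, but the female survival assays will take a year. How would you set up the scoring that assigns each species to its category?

Eighteen species will probably contain only a few independent gains or losses of the particles, so one or two wrong assignments could decide the result of a year's survival assays. Bright particles within the lumen are fairly easy to trust. A dark lumen is harder to interpret, because the protocol is only known to work in D. melanogaster.

The shared diet removes food composition as an explanation, and using virgins avoids depletion by mating. Lipid droplets in the epithelium or adhering fat body could mimic a positive, but confocal sections with DAPI should place those outside the lumen. Maturation is much slower in some species, particularly in the repleta group, but the protocol specifies mature males, which I take to mean each species' own breeding age.

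The glands themselves also vary in size, muscular sheath and density of secretion. LipidTox is small and lipophilic, so it should cross membranes without detergent, and adding detergent could extract the lipid. Even so, it must pass through the wall and a fixed mass of protein to reach its target. Poor access could make a species look empty, and because relatives share gland structure, that error could resemble a convincing evolutionary loss. More males would merely repeat it, and a bright melanogaster control would only show that the reagents work. Releasing the secretion removes this barrier and costs little when males are plentiful.

I would score about ten mature virgin males per species under coded labels with the existing protocol, calling particles present when stained luminal bodies recur across males. Before the survival assays begin, every apparently negative species would get one further test, in which fresh glands are opened directly into dye, with melanogaster treated alongside. Stained particles flowing from the lumen would count as presence, and only species negative in both preparations would enter as lacking them. I am reasonably confident in those categories, without assuming any will change.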